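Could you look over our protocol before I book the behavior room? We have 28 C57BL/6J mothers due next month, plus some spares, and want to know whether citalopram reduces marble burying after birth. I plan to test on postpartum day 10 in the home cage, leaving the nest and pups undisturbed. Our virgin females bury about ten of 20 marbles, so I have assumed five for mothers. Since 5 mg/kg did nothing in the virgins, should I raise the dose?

Counts from a nursing mouse depend heavily on whether her litter is with her. Beside her pups she buries about one marble, even in a fresh cage, so your drug would have almost nothing to reduce. Test each mother alone.

Equalize litters to six. On day 10, keep the pups warm in another room, out of earshot. Give the dam 30 minutes on 5 cm of sawdust, add 20 marbles, and count those at least two-thirds covered 20 minutes later. Keep separation time identical.

First try untreated spares with and without pups, because the evidence for this approach comes from one laboratory. The gap approximates your largest possible effect. Plan on 16 × (SD / expected difference)² dams per group.

Keep 5 mg/kg/day, given intraperitoneally for five days and ending 30 minutes before testing. That regimen can nearly abolish burying in separated dams while leaving virgins unaffected.

Verify that vehicle dams score well above zero, compare rotarod and activity between the dam groups, and report burying during pup separation.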